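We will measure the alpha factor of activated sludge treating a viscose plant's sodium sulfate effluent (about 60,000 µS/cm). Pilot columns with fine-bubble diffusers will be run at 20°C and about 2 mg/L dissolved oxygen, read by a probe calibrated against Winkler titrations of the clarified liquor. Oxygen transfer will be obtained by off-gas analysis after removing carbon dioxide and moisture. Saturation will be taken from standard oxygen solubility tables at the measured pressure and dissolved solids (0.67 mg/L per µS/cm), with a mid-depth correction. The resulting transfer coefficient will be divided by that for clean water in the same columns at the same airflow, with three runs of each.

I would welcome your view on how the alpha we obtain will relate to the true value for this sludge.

Off-gas analysis gives the oxygen transfer rate directly, but the coefficient is that rate divided by saturation minus dissolved oxygen. Because the Winkler-calibrated probe reads true concentration, any error in saturation passes into alpha, and the clean-water runs do not cancel it.

The conversion factor matters first. A value of 0.67 gives about 40 g/L, and variation within the usual 0.55 to 0.9 range would shift saturation by only about 4 to 8%. Concentrated sodium sulfate, however, lies outside that range, because ion pairing and interionic effects depress its conductivity per gram. A reading of 60,000 µS/cm corresponds to roughly 70 to 80 g/L, or about 0.5 M.

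The tables also describe seawater-like salt. At 40 g/L they give about 79% of freshwater solubility, or 7.2 mg/L at 20°C. Sodium sulfate at 0.5 M leaves roughly 66%, or 6.0 mg/L. With an illustrative mid-depth factor of 1.15, the assumed driving force is 8.3 minus 2, or 6.3 mg/L, whereas the true one is 6.9 minus 2, or 4.9 mg/L. Their ratio, true to assumed, is about 0.78.

The measured alpha should therefore be too low, by roughly 20 to 25%, so a true 0.8 would appear as about 0.62. Saturation should instead be measured by aerating clarified, respiration-free liquor to equilibrium at 20°C and titrating it by Winkler, then applying the pressure and depth corrections to that value.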